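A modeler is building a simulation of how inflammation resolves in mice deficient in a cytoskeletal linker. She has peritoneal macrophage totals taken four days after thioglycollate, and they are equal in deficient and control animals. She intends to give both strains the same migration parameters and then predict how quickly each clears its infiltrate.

With influx I and per-cell loss rate k, dN/dt = I − kN, so at steady state N = I/k. Halving both preserves N yet doubles clearance time. Whether her strain behaves this way needs testing.

On day 4, she should inject lipopolysaccharide or vehicle and count four hours later. Neglecting influx over that interval, R = LPS count/vehicle count ≈ exp(−et), where e is the added loss rate. Provided control counts fall, larger mutant R suggests slower stimulated exit. Because loss includes sticking and death, she must also run transwells, whatever the counts, before sharing parameters.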